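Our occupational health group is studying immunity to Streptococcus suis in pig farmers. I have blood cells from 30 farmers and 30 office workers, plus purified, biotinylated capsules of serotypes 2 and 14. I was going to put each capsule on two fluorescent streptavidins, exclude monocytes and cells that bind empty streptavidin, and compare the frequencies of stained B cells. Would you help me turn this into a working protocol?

Your first job is to test Siglec blocking, because both capsules carry sialic acid. B cells that capture them through Siglecs would appear in both colours, ignore empty streptavidin and survive your monocyte exclusion, so they could inflate counts in either group.

For the α2,3-sialylated capsules of group B Streptococcus, the remedy is pre-blocking with 10 µg/mL anti-Siglec-9, although evidence is limited. Your capsules have α2,6 linkages, which CD22 prefers, so you must choose the blocker afresh.

1. After Fc block and surface staining, split pilot samples among no blocker, anti-Siglec-9, a ligand-blocking anti-CD22, and both antibodies. Start at 10 µg/mL for 15–20 minutes on ice.
2. Without washing, add probes for 30 minutes on ice, using a unique colour pair per serotype, and then wash.
3. Choose the condition that reduces cross-reactive cells while preserving single-serotype populations.
4. Check specificity by competition with matching and mismatched unmodified capsule.

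In the cohort, count only B cells showing exactly their assigned pair. Report cells binding both capsules separately, since some may recognise shared epitopes.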